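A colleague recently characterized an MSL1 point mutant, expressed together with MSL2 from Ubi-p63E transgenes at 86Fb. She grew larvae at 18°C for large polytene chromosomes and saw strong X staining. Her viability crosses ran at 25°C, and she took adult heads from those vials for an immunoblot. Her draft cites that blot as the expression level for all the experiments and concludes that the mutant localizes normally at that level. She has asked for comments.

The blot does not establish how much protein was in the stained larvae. Co-expressed MSL1 and MSL2 driven by this promoter can be more abundant at 18°C. It is unsafe to assume that synthesis and turnover slow equally, or that cold lowers output as it does with GAL4/UAS. An extra supply could conceal a targeting defect. MSL2 offers no dependable buffer either, since additional MSL1 raises its level.

She should blot salivary glands of the sex and stage she stained, reared at each temperature, and probe for both proteins. Wild-type males will show the endogenous level, and twofold dilutions will provide a scale. She should calculate R = (signal/loading control at 18°C) / (signal/loading control at 25°C) for independent rearings. An interval estimate for log R wholly above zero supports an increase, whereas R near one makes dosage an unlikely concern. The effect is documented in just one genotype, so no correction factor can be borrowed.

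Most importantly, she should repeat the mutant and control spreads at 25°C, at equal copy number, before relating localization to viability.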